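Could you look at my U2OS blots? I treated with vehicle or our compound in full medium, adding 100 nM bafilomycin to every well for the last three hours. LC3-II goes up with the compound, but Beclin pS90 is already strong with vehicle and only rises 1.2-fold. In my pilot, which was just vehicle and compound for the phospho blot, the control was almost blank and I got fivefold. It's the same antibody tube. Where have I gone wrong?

The likeliest culprit is the bafilomycin, since your pilot didn't have it. At 100 nM for three hours it can induce S90 phosphorylation even in full medium, probably through reactive oxygen species generated when the V-ATPase is blocked. That would raise your vehicle baseline and shrink the fold change, and the two effects needn't add, so you can't simply subtract it. Going by your description, I wouldn't doubt the fivefold result yet, though it needs repeating.

Next time, run vehicle and compound, each with and without bafilomycin, on one gel with matched DMSO. Include leftover pilot lysate if you have it. Probe for pS90, total Beclin, LC3 and a loading control, plus phospho-S6K T389 to report on mTORC1.

- If vehicle is blank without bafilomycin and strong with it, that confirms the cause. Take your pS90 measurements from the bafilomycin-free wells, normalised to total Beclin. You can also try a shorter bafilomycin pulse, choosing one that still accumulates LC3-II with little rise in pS90.
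- If both new vehicle lanes are strong but the pilot control is still blank, look at the culture. Crowding, spent medium or a slow harvest can raise the baseline, so use cells at about 70% confluence, feed them a couple of hours before treatment and lyse quickly on ice with fresh phosphatase inhibitors.
- If even the pilot control now looks strong, the problem is detection. Overexposure compresses fold changes, so shorten the exposure or load less, and make a fresh antibody dilution.

Your LC3 result is still useful. More LC3-II with compound in the presence of bafilomycin suggests increased autophagosome formation, provided that the block is complete. The four-condition layout strengthens this, because you can compare how much LC3-II bafilomycin adds with vehicle and with compound. If the compound went on well before the bafilomycin, that comparison also tests whether LC3-II had simply built up through impaired degradation.

Keep the compound exposure the same as in the pilot, since phosphorylation can be transient. If you extended it to fit in the bafilomycin, add a pair of wells at the original time point.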